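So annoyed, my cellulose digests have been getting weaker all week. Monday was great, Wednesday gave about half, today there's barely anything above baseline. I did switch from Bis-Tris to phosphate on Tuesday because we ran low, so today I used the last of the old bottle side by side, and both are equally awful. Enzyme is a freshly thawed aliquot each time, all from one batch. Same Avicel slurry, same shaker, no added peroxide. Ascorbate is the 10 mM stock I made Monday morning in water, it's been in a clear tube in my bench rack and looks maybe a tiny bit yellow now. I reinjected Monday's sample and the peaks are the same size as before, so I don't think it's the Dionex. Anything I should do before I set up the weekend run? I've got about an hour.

Make fresh ascorbate. A week on the bench oxidizes it, and both the yellowing and the steady decline fit. Your checks already clear the buffer and Dionex.

1. Dissolve 17.6 mg of ascorbic acid in 1 mL of ultrapure water for 100 mM, remembering that this is ten times your old stock. Freeze single-use aliquots in the dark.
2. For quick confirmation, dilute both stocks to a nominal 50 µM in phosphate and immediately read at 265 nm. Fresh should give about 0.7, and the old much less.
3. Set up the weekend run with fresh ascorbate added last, including one old-stock tube and a no-enzyme control. Save an early sample if you can.

If the old stock reads normally, suspect the stored enzyme and add a tube using another batch.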